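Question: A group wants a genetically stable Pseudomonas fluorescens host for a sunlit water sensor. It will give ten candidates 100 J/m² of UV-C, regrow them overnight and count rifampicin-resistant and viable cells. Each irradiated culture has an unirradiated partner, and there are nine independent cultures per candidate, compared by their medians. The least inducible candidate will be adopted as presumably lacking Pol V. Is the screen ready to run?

Model answer: Chance "jackpot" cultures, full of descendants of one early mutant, are the obvious concern, but medians of nine cultures deal with them.

The weakness is that a low output under one drastic treatment is taken to mean a low capacity. A step pushed far enough can deplete the material needed to show its result. This happens in subtractive hybridization, a way of enriching DNA sequences, where a very long first annealing leaves so few single strands that the second produces no usable library.

In this screen, UV does the pushing, and the depleted material is probably the surviving population. Regrowth makes the cultures look healthy regardless. Induction will be understated in sensitive candidates, so the winner could be a fragile and highly mutable strain.

The screen needs low doses first. No response at 100 J/m² is poor evidence that the error-prone polymerase Pol V is absent, since pseudomonads with little response there can give roughly 5- to 60-fold induction at 5 J/m². Some UV-sensitive strains carry two or three Pol V operons. Test 0, 2, 5, 10, 20 and 100 J/m² at fixed density and depth, and measure survival immediately. Favour a host only if its induction stays low at doses that it survives well.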